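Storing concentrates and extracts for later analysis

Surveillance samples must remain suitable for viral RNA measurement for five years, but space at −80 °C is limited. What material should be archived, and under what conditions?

Archive extracted nucleic acid at −80 °C as the main record, and keep concentrate for a selected subset. Extracts take the least space and generally keep well for years, while concentrates allow re-extraction if methods change or a result is challenged. Bulk raw samples are rarely worth the room.

1. Extract promptly and store two or three aliquots of 20 to 30 µL, so that each is thawed only once. Use low-binding tubes with gasketed screw caps. Nuclease-free water works, but 10 mM Tris with 0.1 mM EDTA at pH 7 to 7.5 gives some extra protection.
2. Keep 0.5 to 1 mL of concentrate, or about 0.25 to 0.5 g of pelleted solids, from one sample per site per month and from outbreaks or unusual results. Freeze it at −80 °C, either plain or in a stabiliser such as DNA/RNA Shield. Stabiliser protects RNA during thawing but rules out culture.
3. Save space with barcoded 0.5 mL tubes in 96-position racks. Split duplicates between two alarmed freezers, ideally on separate power supplies.
4. Measure your storage losses. Prepare single-use aliquots of a pooled positive extract and concentrate, including a weak positive, and test three of each at baseline, six months and then yearly. Digital PCR helps because it avoids drift between standard curves. Investigate a sustained fall of more than about 0.3 log.
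5. Record the original volume, concentration and elution volumes, method, recovery, initial result and every thaw, so that later measurements can be converted and compared.

If space still runs out, move the backup aliquots to an external biobank or vapour-phase liquid nitrogen. RNA precipitated in ethanol and salt also keeps well in a spark-free −20 °C freezer, although recovering small amounts needs a carrier and adds variability. Drying RNA in a commercial stabilising format allows room temperature storage, but check recovery with your own samples first. Don't rely on −20 °C for aqueous extracts or untreated concentrates over five years, and never use a frost-free freezer.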